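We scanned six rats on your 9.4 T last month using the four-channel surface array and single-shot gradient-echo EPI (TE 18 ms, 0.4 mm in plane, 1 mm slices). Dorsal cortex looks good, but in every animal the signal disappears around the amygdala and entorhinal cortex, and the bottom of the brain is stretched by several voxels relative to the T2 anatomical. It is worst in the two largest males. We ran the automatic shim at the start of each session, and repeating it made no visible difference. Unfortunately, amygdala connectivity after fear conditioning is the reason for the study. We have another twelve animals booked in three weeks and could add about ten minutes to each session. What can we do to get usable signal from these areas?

This is almost certainly susceptibility artefact from the air-filled ear cavities, which global shimming cannot fix. Use a field-map shim (MAPSHIM on Bruker) fitted to the brain, including both amygdalae. Shorten TE to about 12 ms, use 0.5 mm slices, and reduce stretching with higher bandwidth and twofold acceleration.

Add a minute of reversed phase-encoding images for topup. This corrects distortion but cannot restore lost signal.

Pilot this on a large male beforehand, and try filling the ear canals with Fomblin, although middle-ear air will remain. If the amygdala is also dim on your T2, coil depth contributes, so compare a volume coil.

If dropout persists, spend your extra minutes on spin-echo EPI (TE 30 to 35 ms), which recovers signal at the cost of BOLD sensitivity. Choose by amygdala temporal SNR and left-right connectivity.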